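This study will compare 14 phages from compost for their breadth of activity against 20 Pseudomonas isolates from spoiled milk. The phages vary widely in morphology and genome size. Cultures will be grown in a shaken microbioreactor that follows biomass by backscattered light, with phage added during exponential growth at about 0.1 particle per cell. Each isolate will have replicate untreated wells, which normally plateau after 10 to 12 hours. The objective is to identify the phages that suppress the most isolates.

The primary outcome will be R, the area under the blank-corrected backscatter curve from 0 to 24 hours divided by the corresponding area for the untreated isolate. Integration will continue past the control's plateau because some phages only begin to lyse cultures afterwards. Backscatter tracks biomass much as optical density does, so stopping at the plateau would score those phages as inactive here too.

Breadth will be the number of isolates with R below 0.8, provided that this threshold lies outside control variation on our instrument. Speed will be a separate outcome, defined as the earliest time the cumulative area ratio is below 0.8.

Late lysis is documented for very few phages, and 24 hours is not a proven optimum. We will therefore rescore at the plateau and inspect changed calls for late lysis or regrowth. Continued decline relative to controls at 24 hours will prompt a longer pilot.

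Hits will be verified by plating purified phage dilutions, using 0.3% top agar where plaques are absent. Candidates will be sequenced to exclude temperate phages.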